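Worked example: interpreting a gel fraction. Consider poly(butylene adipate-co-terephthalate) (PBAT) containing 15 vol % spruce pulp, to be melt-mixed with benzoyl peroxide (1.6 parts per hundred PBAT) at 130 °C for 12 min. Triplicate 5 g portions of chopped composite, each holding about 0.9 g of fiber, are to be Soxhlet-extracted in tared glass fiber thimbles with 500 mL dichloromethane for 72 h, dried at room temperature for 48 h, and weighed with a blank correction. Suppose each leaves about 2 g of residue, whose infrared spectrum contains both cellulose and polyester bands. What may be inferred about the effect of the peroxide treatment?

I start with the mass balance. Fiber explains 0.9 g of the residue, leaving about 1.1 g from roughly 4.1 g of matrix.

Could the fibers simply be holding unreacted PBAT? They would need to retain more than their own weight. Dichloromethane dissolves PBAT readily, including its crystallites, and 72 hours of fresh solvent should clear pores and lumens, leaving only a thin adsorbed layer. A peroxide-free composite would measure that small background.

Could something else supply the mass? Peroxide fragments total at most about 0.065 g and are largely extractable. Room-temperature drying leaves moisture in the pulp, but roughly 0.1 g at most, while little dichloromethane should survive 48 hours. The glass thimble is unaffected by the solvent and is blank-corrected. Together these fall far short of 1.1 g.

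Benzoyl peroxide decomposes within minutes at 130 °C, so it has time to generate polymer radicals, whereas that heat alone should not gel PBAT.

I infer that the treatment made roughly 27% of the PBAT insoluble, through cross-linking, grafting to fiber, or both. The 40% total residue includes fiber and so overstates the polymer gel. The spectrum confirms retained polyester, but cannot distinguish grafting from a network that merely encloses the fibers.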